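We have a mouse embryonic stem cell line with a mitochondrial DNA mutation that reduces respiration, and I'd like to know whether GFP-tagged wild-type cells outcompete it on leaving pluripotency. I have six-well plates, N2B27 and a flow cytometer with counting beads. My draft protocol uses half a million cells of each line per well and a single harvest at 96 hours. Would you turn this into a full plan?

Cut your seeding about fivefold, as this matters more than anything else in the plan. Defective cells of this kind tend to be cleared best from sparse cultures. They rely on the integrated stress response, and they die when extracellular proline represses its effector, ATF4. A million cells will probably consume the available proline, leaving that protection on and making a real loser look fit.

**Plate a range.** Centre it on 95,000 cells of each line per well, about 20,000 total cells/cm², and include half and twice that number. Give each mixture two single-line controls with the same total count. Support for the density trend is limited to one genotype, and findings differ between groups, so this range is your test of it.

**Feed consistently.** Replace a fixed volume every day, using medium with around 0.2 mM proline. Don't try to force the outcome with supplements, since another 0.5 mM kills cells grown alone, normal ones included.

**Harvest twice.** Competition only begins around 72 hours, so take bead counts then and at 96 hours. Express mutant growth as cells recovered over cells plated, and calculate elimination as 1 − (growth with wild type / growth alone).

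**Pick the condition.** Use the highest-scoring density at which the controls grow well. If all scores are low, go sparser until control growth suffers.

**Confirm the mechanism.** At 72 hours, ATF4 should be abundant in mutants cultured alone and reduced in mixed ones. Proline-free medium from 24 to 72 hours should restore both ATF4 and survival without stopping differentiation, whereas half-strength proline should permit elimination again. Halofuginone should also rescue the mutants. Use 20 nM, because 10 nM or less may fail.

**Test the explanation.** Run a few wells at your drafted density, measure the proline left before feeding, and see whether topping it back up restores killing. If it doesn't, crowded mutants may be protecting one another.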